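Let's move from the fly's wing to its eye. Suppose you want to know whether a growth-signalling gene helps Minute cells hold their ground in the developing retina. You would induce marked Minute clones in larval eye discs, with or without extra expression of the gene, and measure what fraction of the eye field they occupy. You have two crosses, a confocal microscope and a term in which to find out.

Most of us would put all the discs of a genotype together and take an average. Before you do, remember what happens in the wing. There, Minute cells cover less of the pouch in males than in females. Collect extra females in one group and it can look rescued. Collect extra males and the defect can look worse. In the eye, treat a sex difference as something to check, without assuming its direction. Even a change in the type of competition can matter, since Myc supercompetition can eliminate more losers in females.

The step that counts most costs very little. Sex the larvae before dissecting them, and keep the labels with the discs. Take about 15 males and 15 females per genotype from one induction batch, with both sexes coming from the same vial.

Next, divide Minute area by the area of the eye field, using the same landmarks each time. Plot males against females for each genotype, and ask whether your gene's effect holds in each sex. Put same-sex controls in every later batch too, because wing coverage wanders between batches even in one sex.

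Why do males have less coverage in the wing? My money is on their Minute cells growing more slowly relative to the neighbours, ahead of developmental timing or losses that one stain overlooks. Late third-instar RpS3+/− flip-out clones there show no detectable sex difference in border apoptosis. I wouldn't wager either way on whether the gap needs competition at all, so just call it lower coverage.

Then measure death in its own right, since it can fall without clones expanding. The wing recipe is your starting point: stain for cleaved Dcp-1 at 1:2500, image the whole region in 1 µm Z-steps, and score the apoptotic fraction of losers within about two cell diameters of the border, which is 8 µm in the wing.

If your male and female eye discs agree, pool them and keep recording sex. If they differ, make analysing them separately your first try.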